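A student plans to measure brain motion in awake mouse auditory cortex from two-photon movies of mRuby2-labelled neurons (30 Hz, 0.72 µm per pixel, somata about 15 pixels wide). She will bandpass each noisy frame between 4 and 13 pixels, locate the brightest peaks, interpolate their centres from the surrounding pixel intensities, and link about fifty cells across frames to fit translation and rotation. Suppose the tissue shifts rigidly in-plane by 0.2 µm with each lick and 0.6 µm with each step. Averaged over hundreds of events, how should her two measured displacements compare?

The step displacement should come out about three times the lick displacement, close to the true values of 0.6 µm and 0.2 µm.

These shifts are about 0.83 and 0.28 pixels, so it is reasonable to wonder whether the estimated centres would be pulled towards whole-pixel values, shrinking the smaller movement and rounding up the larger one. That bias matters most when a spot covers only a pixel or two. Here each soma is about 15 pixels wide, and the bandpass suppresses pixel-scale noise and slow background variation, leaving a smooth peak sampled by many pixels. A shift of a quarter of a pixel changes the intensities on its flanks in a graded way, which interpolation can recover.

Any remaining bias also depends on where each cell sits within its pixel. Fifty cells will have essentially random fractional positions, so the same movement is slightly overestimated for some and underestimated for others. These errors largely cancel in the fitted translation.

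Random noise averages down as well. If one cell's displacement were uncertain by roughly half a pixel, fitting fifty cells would give about 0.07 pixels, or 0.05 µm, per frame. Averaging the event-aligned displacement vectors over hundreds of events would reduce that to a few thousandths of a micrometre. Both movements, and the 0.4 µm difference between them, should therefore be clearly resolved.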